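Purifying the bacterial complex formate hydrogenlyase without oxygen is meant to deliver a working enzyme. Its hydrogenase activity does survive, but the loosely attached FdhF subunit is almost entirely lost, possibly because hydrogen in the chamber weakens its grip.

Detergent is meant to let antibodies into cultured Toxoplasma cysts. Kept in every buffer, it can also remove a membrane-associated protein from the rim of older cysts. The wall still stains, so the protein seems to have moved inward.

In both, handling removes something delicate while something tougher signals success.

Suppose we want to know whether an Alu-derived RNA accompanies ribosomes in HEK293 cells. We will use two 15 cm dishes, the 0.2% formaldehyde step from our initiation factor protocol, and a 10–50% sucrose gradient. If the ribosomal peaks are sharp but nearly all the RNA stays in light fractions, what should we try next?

Sharp peaks, like hydrogenase activity or wall staining, vouch only for the durable part. The RNA may have been shed, and dropping the project could discard a real interaction. Changing atmosphere or shortening detergent exposure helps in those cases, but here the contact needs securing before lysis. That can take much more formaldehyde than translation factors need, around 2%.

1. Fix cycloheximide-treated cells with 0, 0.5, 1 and 2% methanol-free formaldehyde, plus one higher dose, for 10 minutes at room temperature.
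2. Quench with 100 mM glycine and wash cold.
3. Sonicate in lysis buffer on ice, five times for 10 seconds. Fixed polysomes survive this.
4. Run the gradients and calculate the RNA's share at 40S and heavier.
5. Adopt the dose where that share plateaus, or the highest that lyses efficiently, even though the peaks broaden.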